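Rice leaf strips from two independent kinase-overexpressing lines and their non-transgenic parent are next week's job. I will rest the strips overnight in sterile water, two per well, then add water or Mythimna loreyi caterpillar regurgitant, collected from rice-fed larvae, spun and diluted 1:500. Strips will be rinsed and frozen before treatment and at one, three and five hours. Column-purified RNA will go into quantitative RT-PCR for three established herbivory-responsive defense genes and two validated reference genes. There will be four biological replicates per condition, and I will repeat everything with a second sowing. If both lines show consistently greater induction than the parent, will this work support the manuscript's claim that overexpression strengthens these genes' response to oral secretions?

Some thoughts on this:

Cutting the leaves sets off a wound response that shares jasmonate signaling with the response to herbivory, so our three genes may rise before we add anything. That burst largely subsides within hours, however, and we are resting the strips overnight. Adding liquid could disturb them again, but the water wells get the same handling. If the overexpressors recover more slowly or simply start higher, the pretreatment samples will show it, letting us distinguish elevated baseline expression from greater induction.

Over the next five hours, the strips will also move through their daily rhythm and continue adjusting to detachment. Either could shift transcript levels, perhaps differently in each genotype. Yet those shifts occur in water too, so comparing regurgitant with water within each line at each time isolates the treatment's effect. Sampling at three times also helps us tell a stronger response from one that merely peaks earlier.

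The regurgitant itself remains active, since it carries enzymes, plant fragments and probably some bacteria even after spinning. Elicitors could decay, or microbes could multiply. At 1:500 in water, though, there is little food or time for growth, and all three genotypes meet the same mixture. Its microbial and rice-derived components are also part of what a feeding caterpillar deposits. They would complicate a claim about one particular insect molecule, but ours concerns oral secretions as a whole.

Finally, transformation can leave an insertion effect or a tissue culture change that mimics the kinase's action. The same accident is unlikely in two independent lines, and a quirk of one batch of plants is unlikely to recur in a second sowing. Two validated references make a normalization artifact similarly improbable.

We can be fairly confident that none of these risks undermines the comparison, so we should go ahead as planned. Consistently greater induction in both lines across both sowings would support the claim that overexpression strengthens these genes' response to oral secretions.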